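Add together things that respond differently, and the sum can conceal what any of them does. Take a visual neuron mapped with flickering bars. Each bar excites many overlapping inputs, so their individual shapes disappear in the recording. Yet models show that those shapes can create a preference for one direction of motion. To see them, you must map the inputs individually.

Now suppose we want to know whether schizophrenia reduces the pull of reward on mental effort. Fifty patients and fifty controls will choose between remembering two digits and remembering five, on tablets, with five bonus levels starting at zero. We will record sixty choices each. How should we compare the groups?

A group curve is also a sum, and flat contributions weaken whatever slope the others supply. Our participants are the inputs, and the group is the neuron. If more patients pick five digits every time, patients will seem keener at small bonuses, while reluctance among the rest at large bonuses fades from view.

With handgrip, people who always choose hard can be roughly three times as frequent among patients. Findings vary between laboratories, so for memory tasks this is a suspicion to test. Draw every person's curve, count always-hard and always-easy responders separately, and compare groups with Fisher's exact test. A mixed model may represent them poorly, so fit it with and without them, naming the primary analysis beforehand. Unlike mapping an input, excluding a person selects on the outcome, so report both fits.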